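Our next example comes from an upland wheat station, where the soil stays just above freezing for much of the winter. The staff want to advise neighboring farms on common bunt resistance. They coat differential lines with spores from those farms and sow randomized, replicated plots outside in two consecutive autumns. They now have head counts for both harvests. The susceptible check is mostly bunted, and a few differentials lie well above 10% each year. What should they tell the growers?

A bunt score reflects the environment as well as the wheat and the fungus. That is why a verdict can go wrong when we chill inoculated seedlings for weeks at a constant temperature, raise them indoors, and apply a field cutoff. Some genes fail under that treatment yet would protect a crop.

Now ask where these plants grew. They stood outside, through the same winters that the neighbors' wheat experiences. If the cold weakened a resistance, it can do so on those farms too. There is no change of setting to allow for.

So we use the standard rule. Divide heads containing any bunted spikelet by total heads, and multiply by one hundred. Confirm that the susceptible check reached about half or more, as it did here. Genes above ten percent in both seasons are overcome, those staying at or below it are effective, and doubtful ones get another outdoor season.

The station should tell growers to stop relying on the genes that clearly failed, and confine that advice to this district and the common bunt it sampled.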